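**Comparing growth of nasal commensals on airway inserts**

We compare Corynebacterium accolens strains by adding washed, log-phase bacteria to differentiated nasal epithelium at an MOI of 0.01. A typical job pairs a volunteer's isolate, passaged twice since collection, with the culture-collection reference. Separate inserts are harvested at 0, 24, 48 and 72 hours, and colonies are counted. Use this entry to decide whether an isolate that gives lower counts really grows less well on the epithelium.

A similar design needs extra care with viruses. Passaged virus stocks can contain defective interfering particles, which escape titration and compete with intact genomes inside coinfected cells. Such comparisons need several doses, anchored at 0.001, before a deficit is assigned to the strain.

The organisms here are bacteria. Each divides using its own machinery, and there are no defective viral genomes competing for a helper's polymerase. The MOI simply states the starting density, so the usual comparison at one matched dose is appropriate.

1. **Prepare both strains alike.** Use the same medium, growth phase and washing procedure, because differences in starting condition can change the lag period.
2. **Use one batch of antibiotic-free epithelial cultures.** Allow at least three inserts per strain per harvest, so that batch variation and residual antibiotic do not distort the comparison.
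3. **Calculate and plate the inoculum.** At 0.01, an insert of 600,000 cells receives 6,000 colony-forming units. Plating confirms the dose, since equal optical densities need not mean equal viable counts.
4. **Harvest consistently.** Recover both free and attached bacteria and disperse clumps before dilution. A clump forms only one colony and makes a sticky strain look scarce.
5. **Analyze log10 counts by strain, time and their interaction.** Each insert is harvested once, so it contributes one observation. The interaction tests whether the strains increase by different amounts from their starting counts.
6. **Repeat with fresh bacterial cultures on separate days.** Include the run as a block in the analysis, because inserts sharing an inoculum do not capture variation between preparations.

If the isolate reproducibly increases less than the reference, report poorer growth on nasal epithelium under these conditions. Give the size of the difference, its confidence interval and the starting dose. The two passages are no reason to add further MOIs.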